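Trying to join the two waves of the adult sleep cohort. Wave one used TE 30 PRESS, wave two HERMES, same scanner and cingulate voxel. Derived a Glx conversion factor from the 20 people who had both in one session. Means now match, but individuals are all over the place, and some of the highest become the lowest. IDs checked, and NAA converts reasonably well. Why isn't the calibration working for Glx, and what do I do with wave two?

A conversion factor fixes the mean but cannot change anyone's rank, and HERMES Glx often ranks adults differently from short-TE PRESS. The likeliest reason is that HERMES Glx, at TE 80 ms and altered by editing pulses, depends heavily on the fit. NAA is a strong singlet, so it transfers more easily. A narrow true Glx range makes agreement worse still.

I wouldn't pool the converted values. Instead:

1. Refit the 20 pairs in one package, with a basis simulated for each sequence and the same reference and tissue correction. Try both the HERMES sum and GABA difference spectra. Sum Glx tends to scatter more and can depend on linewidth, but neither reliably tracks PRESS. This doesn't hold for every setup, so check each one's coefficient of variation and agreement with PRESS.
2. Plot the disagreements against drift, linewidth and motion, in case a few bad scans explain the reversals.
3. Fit split halves of each scan. Poor agreement identifies the noisy method, while good agreement within both suggests method-specific bias.
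4. Only if the consistency intraclass correlation exceeds about 0.75, use a regression calibration with leave-one-out validation, and accept it only if its error is well below the effect you're seeking.

More likely, you'll need to analyse the waves separately, with PRESS as primary and wave two Glx as exploratory. Prespecify the difference estimate if it's tighter, with the sum as a sensitivity analysis, and adjust for linewidth. For different participants, you can compare standardised sleep associations across waves. For the same participants, you can't estimate Glx change, because time and sequence are confounded, and neither z-scoring nor ComBat repairs that.

Wave two remains useful for GABA+ and glutathione. If scanning continues, add the original PRESS protocol now.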